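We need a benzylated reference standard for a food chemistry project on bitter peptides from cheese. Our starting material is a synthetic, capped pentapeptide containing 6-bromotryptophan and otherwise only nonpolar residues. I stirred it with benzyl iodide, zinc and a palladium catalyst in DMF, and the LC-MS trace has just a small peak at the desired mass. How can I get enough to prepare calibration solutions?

Replace the neat DMF with anhydrous 3:2 DMF/DMSO, and check that the peptide dissolves at your reaction concentration. Nonpolar peptides often dissolve badly in DMF, which goes with slow Negishi coupling and replacement of bromine by hydrogen. Scaling up unchanged would waste precursor. DMSO brings the peptide into solution without stopping the chemistry, although a DMF-rich blend tends to beat pure DMSO. Support for the exact ratio is slim, so try 3:1 too, comparing the product peak with the debrominated peak 78 Da below your bromine-79 starting material.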